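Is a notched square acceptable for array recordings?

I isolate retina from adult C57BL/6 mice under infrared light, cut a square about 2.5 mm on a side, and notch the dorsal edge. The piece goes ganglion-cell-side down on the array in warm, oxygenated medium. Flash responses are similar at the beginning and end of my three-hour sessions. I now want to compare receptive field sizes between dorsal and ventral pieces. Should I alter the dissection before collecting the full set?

Best answer: You can keep your dissection as it is. Shape becomes a concern in chick retina, and plausibly in other birds, where a corner or small injury can initiate spreading depression. That wave of depolarisation travels across the tissue and suppresses light responses, which is why people working on chicks cut rounded pieces and do without notches.

Your tissue comes from mice, and mouse retina does not normally need that precaution. Your steady responses over three hours also give no reason to suspect trouble. Rounding would add handling and cost you tissue, while the notch provides a useful record of orientation.

Mark dorsal before removing the eye, carry that mark through to the retina, and cut your squares with clean strokes. Take dorsal and ventral pieces at comparable distances from the optic disc, and avoid recording from any crushed margin. Use the same light level, temperature and mapping stimulus for both regions. Keep your usual flash check at each end of the session, and go ahead with the comparison, treating each animal as the independent replicate.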